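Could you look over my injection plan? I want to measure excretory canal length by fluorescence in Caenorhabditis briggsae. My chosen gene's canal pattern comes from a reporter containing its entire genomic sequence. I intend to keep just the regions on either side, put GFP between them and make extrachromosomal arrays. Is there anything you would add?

I would add the gene's introns to one mix. In C. elegans, glb-12 flanks need native introns, perhaps as enhancers, to drive somatic gonad expression, and separate fragments suffice. Your gene and species could behave differently, but flanks alone risk dark canals.

Amplify every intron in short PCR products and co-inject these at 2–6 ng/µL, with no recloning. Make a fragment-free mix with equal total DNA, then score canals in roughly ten animals from each of three lines per mix. If only the supplemented lines glow, use those for your measurements.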